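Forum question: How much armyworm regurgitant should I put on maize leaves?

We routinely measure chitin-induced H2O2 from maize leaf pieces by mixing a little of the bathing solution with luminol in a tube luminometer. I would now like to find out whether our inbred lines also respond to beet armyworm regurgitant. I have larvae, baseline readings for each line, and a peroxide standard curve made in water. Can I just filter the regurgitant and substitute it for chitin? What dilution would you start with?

Best answer: A luminol reading depends both on how much peroxide is present and on how well the sample lets the reaction give off light. Regurgitant can raise the first while lowering the second. Crude Mythimna loreyi secretions dim the signal even at 1:500, and responding rice strips can look entirely inactive.

The interference appears to come from small molecules, so filtering, spinning or boiling is unlikely to cure it. Diluting sacrifices elicitor along with inhibitor. Dialysis separates them, and I would start there.

1. Feed late-instar larvae on maize for at least three days, collect their regurgitant, and save a little crude.
2. Clear the rest at 14,000 × g for 10 minutes at 4°C, and note its volume.
3. **Dialyze it, unheated, in 3.5 kDa tubing and keep what stays inside.** Overnight against plenty of cold water, changed several times, is a sensible default.
4. Note the new volume and store aliquots at −80°C.
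5. Treat rested leaf pieces at 1:100, allowing for swelling. The volume to add is (assay volume / 100) × (recovered volume / starting volume).
6. Read treated pieces and water controls beforehand and at roughly one, three and five hours. Convert light to H2O2 with standards, then subtract the initial value.

Before screening your lines, set up tissue-free tubes of water, crude material and dialyzed material at working strength, each with and without 2 µM H2O2. Read them after five minutes. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water). If the dialyzed material falls well short of one, dialyze longer and make your standards in that preparation. Then confirm that it still stimulates leaves.

This check matters because the evidence comes from one insect on rice, and the inhibitor is unidentified. Small elicitors may also escape the tubing, so you will be comparing your lines' responses to the high-molecular-weight fraction.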